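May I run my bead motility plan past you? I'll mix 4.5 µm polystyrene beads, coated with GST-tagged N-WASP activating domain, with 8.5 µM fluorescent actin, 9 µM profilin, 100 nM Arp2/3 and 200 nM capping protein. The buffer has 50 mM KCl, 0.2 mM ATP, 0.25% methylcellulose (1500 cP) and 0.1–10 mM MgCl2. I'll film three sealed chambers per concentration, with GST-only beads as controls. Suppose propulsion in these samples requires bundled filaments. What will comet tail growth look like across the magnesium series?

If propulsion needs bundles, the question is where in your series filaments can stick together side by side. Actin is negatively charged, and Mg2+ reduces the repulsion between filaments. At 0.1 mM total, your 0.2 mM ATP will bind most of the magnesium, leaving very little free. By 5–10 mM there is enough to favour lateral association, especially at the bead surface, where filaments are already held close together.

I do wonder about the methylcellulose, since it can bundle actin by depletion. To erase your trend, it would have to supply the bundles even at the lowest magnesium. But 0.25% of the 1500 cP grade is a mild dose, of the sort used to keep individual filaments near a coverslip. Depletion attraction also grows with the length over which filaments overlap, and 200 nM capping protein will keep yours short, while Arp2/3 sets them at angles. The polymer is the same in every chamber, too. It might nudge the transition to slightly lower magnesium, but it is unlikely to replace the magnesium or generate the trend itself, so I'd keep it.

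Nucleation doesn't require bundling, so coated beads should assemble actin even where they can't travel. The GST-only beads should stay essentially bare and show no directed movement throughout.

I'd therefore expect tail growth to rise with magnesium. At 0.1 mM and through much of the submillimolar range, you should see actin shells or short, diffuse stubs, with little sustained propulsion. As you move into the millimolar range, more beads should break symmetry and keep moving. The exact transition will come from your titration, but the longest, fastest-growing tails should be towards 5–10 mM, possibly levelling off at the top.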